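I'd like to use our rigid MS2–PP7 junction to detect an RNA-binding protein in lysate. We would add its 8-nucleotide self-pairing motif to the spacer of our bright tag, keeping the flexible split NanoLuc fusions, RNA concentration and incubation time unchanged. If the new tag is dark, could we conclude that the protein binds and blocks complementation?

Your insertion also alters the frame that aligns the reporter. Any extra stretch of helix rotates the parts attached to it, whether or not anything binds there.

The motif contributes about four pairs, turning one hairpin by roughly 130 degrees. You should expect darkness even without your protein, so you could report binding where there is none.

In this junction, about 8 added nucleotides behave like a half turn and eliminate light despite the linkers. About 18 behave like a full turn and merely dim it. Phase is the probable cause.

Embed the motif in a self-pairing addition of about 18 nucleotides, check the fold, and confirm that it gives light in lysate depleted of your protein. Then add the protein back, alongside a nonbinding tag with the same number of pairs. Protein-dependent dimming of only the motif tag would support binding.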